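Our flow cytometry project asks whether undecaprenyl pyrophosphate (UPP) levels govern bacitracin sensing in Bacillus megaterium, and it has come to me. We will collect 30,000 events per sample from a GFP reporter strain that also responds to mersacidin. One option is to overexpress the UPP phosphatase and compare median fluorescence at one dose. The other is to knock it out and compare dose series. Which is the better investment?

A single comparison of brightness confounds how easily a sensor is triggered with how much output the cell can give. Forcing an enzyme's activity upward may alter either. In Bacillus subtilis, this kind of overexpression can halve luciferase output nonspecifically in apparently healthy cells. With the mechanism unknown and labs disagreeing, I cannot say whether our GFP will follow, but I could mistake a general decline for UPP dependence.

I prefer the knockout, if it is viable, since accumulated target may give a clearer result. I will titrate bacitracin and mersacidin, which binds lipid II, below inhibitory levels in parent, knockout and complemented cells. Raw plateaus for both drugs will check for a general change. Then I will normalize, fit half-maximal doses, and accept target dependence only if bacitracin alone shifts.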